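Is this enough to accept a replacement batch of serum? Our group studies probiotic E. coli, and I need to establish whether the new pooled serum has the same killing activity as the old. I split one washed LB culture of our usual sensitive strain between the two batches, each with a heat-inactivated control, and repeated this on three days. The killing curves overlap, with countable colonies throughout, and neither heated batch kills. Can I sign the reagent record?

Yes, provided the difference falls within your lab's acceptance range.

Growth in LB becomes a problem when you use the result to predict what would happen to bacteria escaping the gut. A strain can die in serum after LB yet multiply after glucose minimal medium, so that question needs both media and, ideally, uncultured gut-derived cells.

Your question concerns the serum. The bacteria serve as an indicator, and both batches received the same culture. Its growth history is therefore identical on each side of the comparison, and you are making no claim about its behavior in a host. LB is a suitable choice.

Finish in the usual way. For each tube, divide CFU at each time by starting CFU to get F. For each batch, calculate log₁₀(F in heated serum/F in normal serum), then compare the paired values from each day against your tolerance. Since your counts stayed measurable, the detection limit is not concealing a difference. Record the strain, medium, serum concentration and lot numbers, sign the record and freeze single-use aliquots.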